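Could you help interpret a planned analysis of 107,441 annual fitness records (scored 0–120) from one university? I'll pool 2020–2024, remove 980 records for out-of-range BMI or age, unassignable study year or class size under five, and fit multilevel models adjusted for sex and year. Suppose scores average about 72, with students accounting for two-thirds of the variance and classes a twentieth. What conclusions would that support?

One thing to weigh is whether cleaning removes unusually fit or unfit students, as a BMI limit could. You lose only 0.9% of records, leaving 106,461. Even if those excluded averaged 20 points below the rest, the mean would shift by under 0.2 points. Variance is more sensitive, but with an illustrative standard deviation of ten, that extreme case would change it by only about 4%, far too little to upset your pattern.

The other question is how the model divides student from class variation. Assuming records are linked by student and classes are specified appropriately, repeated measurements let you separate them. If your units are class-years, some lasting class differences may be absorbed by the student term, but that is unlikely to close a thirteenfold gap.

You could conclude that scores at this university average about 72 and that, after adjustment for sex and year, about two-thirds of the variance reflects persistent differences between students. Classes contribute a modest 5%, still worth retaining in the model, and the remaining 28% or so reflects year-to-year individual change and measurement error. Students therefore tend to keep their relative standing. These shares are descriptive, so they don't show that fitness is fixed or that class-based programmes would be ineffective.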